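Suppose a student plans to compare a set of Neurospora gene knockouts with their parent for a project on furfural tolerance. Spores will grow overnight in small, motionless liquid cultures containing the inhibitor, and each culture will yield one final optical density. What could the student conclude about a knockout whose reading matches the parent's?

Final density merges germination, lag and growth, so equal totals cannot establish that each is normal. It also describes just one dose and format, and a knockout matching its parent in liquid can be sensitive on agar. It follows that the student needs both formats, untreated, moderate and strong doses, and separate scores for all three measures, following colonies for days.

Should the formats disagree, reporting "sensitive on agar, with no difference detected in liquid" is safe. Claiming "this gene acts only during hyphal extension" goes too far. The student should retain the knockout pending those tests.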